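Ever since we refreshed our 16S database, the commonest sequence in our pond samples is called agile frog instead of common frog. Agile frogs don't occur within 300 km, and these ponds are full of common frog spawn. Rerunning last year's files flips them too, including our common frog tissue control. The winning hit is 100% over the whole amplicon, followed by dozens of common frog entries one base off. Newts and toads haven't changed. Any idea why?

The refresh has most likely brought in a common frog sequence mislabelled as agile frog. It happens to match your local haplotype exactly, so it beats the correctly named entries that are one base off. Your tissue control and last year's files flipping place the problem in the database.

Look up the winning accession and check its locality, voucher and publication, then align it with several well-documented sequences of both Rana temporaria and Rana dalmatina. Compare your exact amplicon region first, then the full record if it is longer, since even a complete mitogenome can be misnamed or include a stretch from another species. If that region sits among common frogs, well away from other agile frogs, treat the entry as bad. If the source record actually says common frog, your database build has attached the wrong name, and the taxonomy mapping needs checking. Less likely, verified agile frogs will prove nearly identical over this fragment, in which case assign common frog on geographic grounds and say so.

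For a bad entry, put the accession on an exclusion list that survives future refreshes, add your control's sequence as a local reference, and rerun both years. Let the source database know too.

To prevent a repeat, have the pipeline flag cases where hits within about 1% disagree, and rerun your controls after every update. Meanwhile, I'd be comfortable reporting these as common frog.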